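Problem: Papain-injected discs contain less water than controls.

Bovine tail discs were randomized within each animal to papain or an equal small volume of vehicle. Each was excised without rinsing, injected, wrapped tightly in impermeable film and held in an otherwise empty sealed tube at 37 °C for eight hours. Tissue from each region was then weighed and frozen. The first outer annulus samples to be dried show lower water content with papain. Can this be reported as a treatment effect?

Yes, provided the full comparison with vehicle supports it.

That comparison can mislead when discs swell freely in culture medium. The control outer annulus may rise above its fresh water content, making treated tissue look dehydrated even though it remains near the native level. Such experiments need day 0 discs from the same animals to show which group changed. Laboratories differ on whether this swelling occurs, so check fresh against vehicle discs if you ever move to immersed culture.

These discs were never rinsed and spent the incubation sealed without medium. The controls had no bath to draw water from, and both groups received the same injected volume. Proceed with the ordinary analysis.

1. Confirm from the records that both groups had the same incubation time and were weighed promptly after unwrapping.
2. Keep outer annulus, inner annulus and nucleus separate. For any further samples, take about 50 mg per region and weigh it immediately.
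3. Lyophilize the remaining pieces until their mass stops changing.
4. Calculate water (%) = 100 × (wet − dry)/wet.
5. Estimate papain minus vehicle for each region, accounting for animal. Adjust the confidence intervals for the three comparisons.
6. Assay glycosaminoglycan in the dried tissue, since water content is an insensitive guide to matrix damage. Bear in mind that cleaved fragments may remain in a sealed disc, so an unchanged total does not rule out digestion.

If the outer annulus interval lies below zero, report that papain lowered water content in that region relative to vehicle, and give the size of the difference. If it spans zero, report the estimate and its uncertainty without claiming that the groups are equivalent. Weighing alone will not show whether the annulus itself was digested, or whether the difference involves bound or free water.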